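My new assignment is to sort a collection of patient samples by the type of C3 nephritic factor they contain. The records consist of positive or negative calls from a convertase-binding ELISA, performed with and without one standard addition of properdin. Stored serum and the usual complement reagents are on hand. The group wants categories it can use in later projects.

I should build these categories on whether each sample stabilizes convertase with properdin, without it, or both ways. Those patterns mean dependent, inhibited and independent, respectively. The existing calls cannot substitute, because inhibited antibodies frequently keep enough binding to stay positive after properdin is added.

That means paired hemolytic time courses, with and without a properdin inhibitor. After supplementing each sample with an equal volume of normal serum, I'll form convertases on rabbit cells under C5 blockade and develop lysis separately. Each condition is scored once its own control reaches background, as mean lysis divided by the matching pool's. Healthy donors, checked for outliers, supply cutoffs at their mean plus three standard deviations. Comparing purified immunoglobulin's strength in depleted and normal serum provides confirmation.

My supporting evidence will be binding curves spanning zero, 0.5–4 µg/mL and higher properdin doses. I'll subtract C3b-only background, normalize to zero, and estimate half-maximal inhibition with a three-parameter logistic fit. Lower values favor inhibition, but boundaries are unvalidated, so I need local, functionally typed references.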